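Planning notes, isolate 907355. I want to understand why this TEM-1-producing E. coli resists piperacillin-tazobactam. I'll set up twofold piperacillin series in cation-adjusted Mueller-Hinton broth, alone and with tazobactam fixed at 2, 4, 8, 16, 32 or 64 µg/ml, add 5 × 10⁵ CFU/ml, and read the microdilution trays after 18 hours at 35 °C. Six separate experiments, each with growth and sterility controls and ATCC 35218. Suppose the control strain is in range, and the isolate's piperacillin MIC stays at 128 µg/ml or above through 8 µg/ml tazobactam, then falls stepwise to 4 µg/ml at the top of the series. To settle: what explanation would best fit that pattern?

The best fit is overproduction of ordinary, tazobactam-sensitive TEM-1. Tazobactam is consumed as it inhibits, with many molecules hydrolysed for each enzyme permanently inactivated. A large enzyme pool can therefore exhaust the standard 4 µg/ml and still destroy piperacillin. Higher concentrations progressively overcome that pool, giving the stepwise fall. Reaching 4 µg/ml piperacillin shows that the cells remain susceptible once the β-lactamase is suppressed, which argues against altered targets or a major permeability barrier as the main cause.

Could tazobactam itself be stopping growth at the top of the series? That is unlikely, since its MIC alone for E. coli is usually well above 64 µg/ml, and a measurable piperacillin endpoint means the cells still grow at lower piperacillin concentrations. The in-range control supports inhibitor potency. An inhibitor-resistant variant could also be titrated, but is a poorer fit for an enzyme identified as TEM-1.

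Next, compare nitrocefin hydrolysis with a susceptible TEM-1 producer, and check blaTEM-1 copy number and promoter sequence to find the source of the excess.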